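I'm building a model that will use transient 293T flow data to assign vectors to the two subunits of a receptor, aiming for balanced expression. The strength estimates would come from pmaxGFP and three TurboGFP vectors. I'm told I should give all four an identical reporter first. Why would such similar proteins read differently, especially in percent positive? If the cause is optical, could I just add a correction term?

The kit GFP probably delivers more detected signal per cell, which pushes faint cells over the autofluorescence threshold and raises the count. What supplies that extra signal is unsettled, with stable aggregates and a better fit to the emission filter both possible.

The effect itself is established. In transiently transfected 293T cells read through a 530/30 filter, replacing the kit protein with TurboGFP lowers both brightness and percent positive. Your model would overrate the kit backbone relative to the other three, and that advantage would vanish when a receptor subunit replaced the GFP. You would risk undersupplying that subunit.

An optical correction addresses only one candidate cause, whereas an identical insert controls for the reporter whichever property is responsible.

Put one TurboGFP insert into all four backbones, which takes a single cloning step if your three already share it. Transfect them in parallel with original pmaxGFP and a nonfluorescent threshold control. At 48 hours, measure percent positive and mean positive intensity among intact cells, and fit the model's strengths to the four TurboGFP constructs only.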